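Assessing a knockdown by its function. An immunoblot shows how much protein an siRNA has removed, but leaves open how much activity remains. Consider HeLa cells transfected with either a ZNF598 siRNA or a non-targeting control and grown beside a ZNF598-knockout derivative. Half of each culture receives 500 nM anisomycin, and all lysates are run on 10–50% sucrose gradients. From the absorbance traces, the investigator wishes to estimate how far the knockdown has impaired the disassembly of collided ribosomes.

Most people first look for halfmer shoulders to vanish. However, anisomycin induces these even in knockouts, so counting them makes a good knockdown look weak. What ZNF598 loss blunts is the fall in polysomes and the rise in both 60S and 80S. Express each as a share of total ribosomal absorbance, keeping halfmers apart, and find its change with anisomycin, Δ. Percentage inhibition is 100 × (Δcontrol − ΔsiRNA)/(Δcontrol − Δknockout). Average the measures that clearly distinguish control from knockout. Evidence comes from one cell line, so confirm the directions in your own controls.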